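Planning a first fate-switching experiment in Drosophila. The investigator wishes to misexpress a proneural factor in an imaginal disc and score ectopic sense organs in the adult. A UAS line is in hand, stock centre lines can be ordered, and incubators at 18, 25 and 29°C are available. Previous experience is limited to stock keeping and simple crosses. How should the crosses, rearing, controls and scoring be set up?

Use GAL4 drivers in the wing disc and score extra bristles on the adult notum and wing.

1. Order pnr-GAL4 for the central notum, dpp-GAL4 for a wing stripe, tub-GAL80ts, UAS-GFP and w1118. UAS-scute makes a useful positive control.
2. Cross about eight driver virgins to four UAS males, with three vials per condition. Transfer parents every two days to prevent crowding.
3. Collect eggs at 25°C, then rear at 18, 25 and 29°C for increasing expression. Expect adults after roughly 19, 10 and 8 days.
4. At each temperature, also cross the driver and UAS line separately to w1118, as pnr-GAL4 can have its own phenotype. Check each driver's pattern with UAS-GFP.
5. Select progeny without balancers, and count their balancer siblings to reveal lethality. Learn the markers beforehand, especially Stubble, which alters bristles.
6. Score 20 to 30 flies per sex and genotype, blind, and compare across replicate vials. Count large notal bristles and mount wings to find ectopic bristles and campaniform sensilla. A socket distinguishes a bristle from an ordinary wing hair.

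If animals die early, add GAL80ts, rear at 18°C and shift to 29°C for about 24 hours in the third instar. Flies that fail to emerge can often be dissected from the pupal case and scored. Atonal-like factors may produce internal chordotonal organs, so also stain discs for Senseless.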